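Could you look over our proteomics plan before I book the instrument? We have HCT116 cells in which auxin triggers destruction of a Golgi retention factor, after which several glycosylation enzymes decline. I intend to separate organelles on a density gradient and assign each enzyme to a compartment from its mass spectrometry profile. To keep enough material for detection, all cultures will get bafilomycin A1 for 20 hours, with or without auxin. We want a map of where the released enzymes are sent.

I would take bafilomycin out of the mapping samples. Over 20 hours it can preserve these enzymes inside the Golgi, apparently by preventing departure. Your gradient could then accurately assign them to a compartment they would normally have left. The effect differs among cargoes and lines, so keep a drug-treated side sample if you want to check yours.

Use four main conditions: with and without auxin, each with and without E64d, leupeptin and pepstatin A during the last 24 hours. That pairing is essential, because an enzyme digested quickly may look depleted from lysosomes even as more arrives.

Purify the lysosomes magnetically after a 24-hour dextran-magnetite feed and a 24-hour chase, using detergent-free homogenates cleared of nuclei. Monitor Golgi and ER contaminants, and scale abundances to a lysosomal membrane protein.

Reserve some of every fraction for long-exposure blots that include the smallest bands, ideally detecting a cytosolic tail tag. Summed peptide intensities will not distinguish whole enzymes from stubs. Assign lysosomal delivery where auxin increases enzyme and fragments, or where protease inhibition exposes an auxin-dependent gain. List the remaining enzymes as unresolved.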